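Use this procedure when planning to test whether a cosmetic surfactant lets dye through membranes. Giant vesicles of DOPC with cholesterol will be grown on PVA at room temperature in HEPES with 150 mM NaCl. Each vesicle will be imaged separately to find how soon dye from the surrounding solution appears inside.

1. Spread lipid thinly and evenly, at about 1.3 µg/cm², a load that suits pipetting. Dry and swell it.
2. Avoid tapping and sonication. In this saline, pure DOPC forms crowded, attached hemispheres. Tapping, fine in low-salt Tris, releases them clustered, while sonication adds defects.
3. Pipette 200 µl of buffer gently up and down just above the film. This frees single DOPC vesicles and is the starting point for your blend.
4. Inspect the harvest by fluorescence, since cholesterol mixtures may behave differently, and select isolated, intact vesicles for the assay.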